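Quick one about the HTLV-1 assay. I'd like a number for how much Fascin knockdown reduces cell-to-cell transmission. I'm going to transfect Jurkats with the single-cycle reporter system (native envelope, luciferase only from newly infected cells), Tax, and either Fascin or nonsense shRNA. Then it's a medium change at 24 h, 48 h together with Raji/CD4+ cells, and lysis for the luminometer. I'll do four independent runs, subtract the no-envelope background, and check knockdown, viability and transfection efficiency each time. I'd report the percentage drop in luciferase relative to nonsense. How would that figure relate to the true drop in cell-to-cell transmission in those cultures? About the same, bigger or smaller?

Let's trace what has to happen before we get a photon. A Jurkat cell packages the reporter RNA, the particle enters another cell, and reverse transcription creates a working luciferase gene. Donors can't express it directly from the plasmid, and there is no second round to amplify differences. Our signal should therefore scale roughly with new infections.

Could free virus contribute a signal that dilutes the drop? It would need to supply a sizeable share: even 10% from an unaffected route would only turn a true 50% reduction into 45%. HTLV-1 particles with native envelope infect very poorly without cell contact, so we expect less than that.

Next, could transmission get ahead of the knockdown? The plasmids arrive together, and existing Fascin takes time to disappear. However, they largely enter the same cells, the hairpin has 24 hours before we add Raji cells, and it opposes Tax-driven Fascin induction from the outset. Any residual Fascin also affects real transmission and luciferase alike. That limits what we can say about complete Fascin loss, but it doesn't distort the drop in these cultures.

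Finally, fewer healthy, transfected donors could mimic a specific effect, but our viability and transfection checks would reveal a difference large enough to matter.

We should expect the two figures to be about the same. With those checks matched and the signal well above the no-envelope background, we can report the percentage as the reduction in cell-to-cell transmission at the knockdown achieved. It includes any effect on particle production as well as on transfer at the contact.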